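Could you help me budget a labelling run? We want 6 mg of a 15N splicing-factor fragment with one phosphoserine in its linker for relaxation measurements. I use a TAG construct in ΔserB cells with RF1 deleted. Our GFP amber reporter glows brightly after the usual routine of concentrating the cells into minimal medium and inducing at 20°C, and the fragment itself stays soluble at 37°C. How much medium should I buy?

In cells without RF1, a missed phosphoserine usually still gives a complete protein, because a near-cognate tRNA supplies something else, often glutamine. Bright GFP therefore says nothing about fidelity, and your routine could leave nine molecules in ten unphosphorylated. Phosphatase inhibitors would not help.

Budget for complete labelled medium, such as Celtone complete, as the entire culture. Add 1 mL of overnight non-inducing starter per 100 mL in a 500 mL baffled flask. Shake at 37°C, induce the unconcentrated cells with 1 mM IPTG at OD600 0.6–0.8, and keep them warm.

You can hope for 80–90% phosphorylation, though support for that range is narrow. Try the unlabelled medium first at 25, 30 and 37°C, harvesting after several hours and overnight. On a Phos-tag gel with an unphosphorylated control, find which purified sample has the largest share of shifted protein.

Then divide 6 mg by the product of that share, the yield per litre and your recovery from further purification. Buy that many litres, and verify the finished sample by Phos-tag and mass spectrometry.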